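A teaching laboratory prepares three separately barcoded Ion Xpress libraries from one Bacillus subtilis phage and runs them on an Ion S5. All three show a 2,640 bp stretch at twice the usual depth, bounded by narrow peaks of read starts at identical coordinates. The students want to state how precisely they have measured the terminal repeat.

**Does the triplicate agreement give an error margin?**
It does not. All three libraries could lack the same terminal DNA, moving peaks and depth boundaries inward together.

**What should the students state?**
The repeat is probably at least 2,640 bp, and either end could lie roughly 75 bp further out. That distance is thinly supported and is no upper limit.

**What would settle it?**
They should Sanger-sequence virion DNA outward from repeat primers 150–250 bp inside each peak. Each terminus immediately precedes the untemplated A where the signal roughly halves.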